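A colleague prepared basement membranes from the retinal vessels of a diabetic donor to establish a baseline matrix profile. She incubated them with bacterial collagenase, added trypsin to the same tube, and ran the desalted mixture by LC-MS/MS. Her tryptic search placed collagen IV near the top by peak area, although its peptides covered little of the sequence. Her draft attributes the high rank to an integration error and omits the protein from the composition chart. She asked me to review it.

Collagen IV should go back in the chart unless the chromatograms show an actual fault. In a whole digest of retinal vascular basement membrane, it is expected to be a leading component, with something like a sixth of the matrix signal.

Her suspicion is understandable, because collagenase leaves helical fragments that a tryptic search overlooks. However, coverage measures how much of a sequence was seen, while area measures how intense the observed peptides were. The collagenase-resistant NC1 domains at the chain ends remained in her tube and probably supply strong tryptic peptides. That explanation has not been tested directly, but she can see whether her strongest peptides map there.

For the remaining samples, I recommend these steps.

1. Suspend washed membranes from two eyes in 150 µL PBS, add 50 µL collagenase at 1,000 U/mL, and incubate for 24 hours at 37°C.
2. Keep all the liquid, then reduce, alkylate and digest with trypsin overnight.
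3. Check for residue by centrifugation and microscopy, since neither enzyme dissolves these membranes alone.
4. Desalt the entire digest and inject 2 µg in triplicate.
5. Retain the tryptic search and calculate each share as 100 × protein peak area / total matrix peak area. Leave out cellular proteins, whose contribution varies widely, and report both chains and families.
6. Confirm that collagen IV is prominent, that its α1:α2 ratio is near 2:1, and that laminin α5, β2 and γ1 are broadly similar. Use replicate scatter to set tolerances.

The result that would deserve investigation is total collagen IV down at the level of nidogen 1, several times below expectation. She should then examine solubilization and NC1 peptides before blaming collagenase. Ranking behind the laminins would be unremarkable. Finally, her caption should call the values signal shares, because true collagen content may be higher.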